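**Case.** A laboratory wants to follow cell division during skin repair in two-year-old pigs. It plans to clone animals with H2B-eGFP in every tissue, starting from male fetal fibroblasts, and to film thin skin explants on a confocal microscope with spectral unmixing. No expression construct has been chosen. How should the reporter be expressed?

**Solution.** Skin autofluorescence is the familiar objection, but spectral unmixing can separate it from GFP.

The harder requirement is that an altered component of the cell's own machinery be tolerated throughout the body for years. Such a protein still binds its partners, so an excess may cause damage that emerges slowly, far from the tissue under study. Choosing a histone reporter for brightness in skin could therefore cost the animals before the experiment begins.

In pigs, H2B-eGFP under the strong CAG promoter can leave fibroblasts and newborns looking healthy, yet be followed by severe neurodegeneration at three to five months, probably through excess fusion protein.

Use an endogenous promoter. Cut the ACTB 3′ untranslated region with Cas9, and supply a circular, promoterless donor carrying an IRES and porcine H2B-eGFP between arms of about 1 kb. Sort fluorescent cells after about four days, and clone from colonies with both junctions correct and one wild-type allele. These give healthy breeders with roughly half the CAG brightness, enough to film chromosomes. Monitor gait well past five months before expanding the herd.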